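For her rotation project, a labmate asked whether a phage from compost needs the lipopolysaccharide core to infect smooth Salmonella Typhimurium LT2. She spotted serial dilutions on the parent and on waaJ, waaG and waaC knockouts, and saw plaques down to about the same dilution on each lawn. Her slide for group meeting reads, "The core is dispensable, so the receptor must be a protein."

The slide claims more than these lawns can show. Each knockout also sheds O-antigen, potentially giving the phage access to a protein that is covered in LT2. She could get exactly these plates from a phage that cannot infect LT2 without a core sugar. How often that happens is unknown, but it is easy to check.

The missing strain is ΔwaaB, which loses a side-branch galactose and stays smooth. She should confirm a normal O-antigen ladder on a silver-stained gel, then express its titre, and that of a complemented strain, relative to LT2. Her existing knockouts should be compared with ΔwaaL, which is rough with an intact core.

She also skipped adsorption, and plaques can hide a substantial binding defect. For every strain, she should mix 0.01 phage per cell, wait 20 minutes, spin, and calculate 1 − (supernatant titre / cell-free titre).

Resistance in ΔwaaB that complementation reverses would overturn her conclusion. Sensitivity would clear that galactose alone. For now, the slide should say, "The phage infects rough mutants."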